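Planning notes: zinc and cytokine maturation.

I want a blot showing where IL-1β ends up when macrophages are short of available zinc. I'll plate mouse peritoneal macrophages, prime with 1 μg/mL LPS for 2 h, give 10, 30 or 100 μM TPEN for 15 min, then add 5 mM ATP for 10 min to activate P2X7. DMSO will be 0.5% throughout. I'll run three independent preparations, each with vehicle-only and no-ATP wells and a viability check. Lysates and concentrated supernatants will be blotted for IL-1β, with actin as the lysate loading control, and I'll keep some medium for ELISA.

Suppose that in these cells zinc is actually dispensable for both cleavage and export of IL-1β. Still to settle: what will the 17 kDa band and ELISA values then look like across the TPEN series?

Priming comes before TPEN, so all wells should start with similar amounts of 31 kDa pro-IL-1β. Total TPEN exposure is only 25 minutes, whereas apoptosis from zinc depletion generally takes hours. ATP should then drive potassium efflux, caspase-1 activation and export as usual.

Could TPEN stop ATP from activating P2X7, and so mimic a zinc requirement? It would have to occupy the receptor or change the available ATP. TPEN is largely uncharged and has nothing like the triphosphate that the binding site recognizes, and ATP is in fiftyfold excess even at the top dose. TPEN also binds calcium and magnesium weakly, and 100 µM could barely alter their millimolar pools, so free ATP stays about the same. There is no good reason to expect a weaker stimulus.

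With zinc dispensable for cleavage and export, the series should therefore be flat. The no-ATP wells will show precursor in the lysate, little or no 17 kDa band, and near-background ELISA values. ATP-treated lysates will contain the remaining precursor and little mature protein, since it leaves quickly, with even actin. **The 17 kDa band will appear mainly in the supernatant, at similar intensity with vehicle and 10, 30 or 100 µM TPEN, and ELISA values will match the ATP-stimulated vehicle wells within replicate scatter.**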